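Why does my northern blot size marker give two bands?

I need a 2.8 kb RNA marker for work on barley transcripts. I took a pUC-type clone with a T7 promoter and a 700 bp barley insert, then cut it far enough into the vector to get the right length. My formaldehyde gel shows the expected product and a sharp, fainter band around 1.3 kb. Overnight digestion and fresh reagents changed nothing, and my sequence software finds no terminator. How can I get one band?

You are probably transcribing into the replication origin. A pUC-type origin can stop about half of passing T7 polymerases without being flagged by a motif search. The cause is in the sequence, so neither longer digestion nor PCR of the same region should help. Get your extra length from other DNA.

1. Follow the map from the transcription start in the direction of transcription. The distance to the origin's near edge is your maximum usable length. Also check whether 1.3 kb falls inside the origin, which would support this diagnosis.
2. If a marker within that limit will do, end the template before the origin with a restriction cut or reverse primer.
3. To keep 2.8 kb, clone in enough DNA to cover the shortfall. If the edge is at 1.1 kb, for example, add at least 1.7 kb between promoter and origin, then end the template at 2.8 kb. Alternatively, amplify 2.8 kb of barley cDNA with a T7 promoter on the forward primer.
4. Confirm that the finished template has only one T7 promoter, especially if you add one to a plasmid-derived fragment.
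5. Run a small, DNase-treated reaction on a denaturing gel, since the new DNA could have its own stops.

To test the explanation, move the cut farther downstream, which should leave the short band unchanged. Inserting DNA ahead of the stop should lengthen that band by the amount inserted. Uncut plasmid should give a ladder at d + kP, where d is the distance to the stop, P is plasmid length and k counts completed laps.

The faintness of your band understates the loss, because stain follows mass. Divide each intensity by its length to get S (short) and F (full length). The terminating fraction is p = S/(S + F), and each ladder rung should hold about 1 − p times the molecules of the previous one.

If you cannot redesign, gel-purify the upper band and allow for lower yield. The exact stop is unknown, and other origins, polymerases, conditions or the reverse orientation need their own test.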